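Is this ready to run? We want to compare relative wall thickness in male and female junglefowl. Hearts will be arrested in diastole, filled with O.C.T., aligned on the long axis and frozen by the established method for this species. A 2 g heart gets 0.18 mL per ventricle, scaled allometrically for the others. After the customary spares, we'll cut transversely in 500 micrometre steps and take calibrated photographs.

Oblique cuts are the familiar source of inflated thickness, but your alignment deals with them. I also looked at the freezing of liquid within a delicate chamber, since contents that expand against a stiffening wall can crack it. That is probably how a full stroke volume can rupture a small bird's right ventricle and cost you the measurement.

Such damage depends on a generous fill, however. Predicted stroke volume is 0.175 × M^1.05 mL for M grams of heart, or 0.36 mL at 2 g. Your 0.18 mL is already half of it, the fraction that keeps junglefowl chambers defined and their walls intact. Run it as written.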